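Overnight culture of mouse intestine is meant to reveal which genes a stimulus switches on. During the night, however, the tissue sheds its villi, tiny projections that can carry the whole detectable response. Harvest only the tissue and it seems unresponsive, despite yielding plenty of RNA. A healthy yield does not establish that a sample is representative.

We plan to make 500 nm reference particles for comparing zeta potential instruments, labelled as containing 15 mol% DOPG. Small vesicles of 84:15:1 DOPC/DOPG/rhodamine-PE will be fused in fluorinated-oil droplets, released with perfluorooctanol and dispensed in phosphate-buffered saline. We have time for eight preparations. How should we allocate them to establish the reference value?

This plan also keeps one fraction and lets it speak for the whole. If the same components are preferentially lost each time, replicates will agree and share one error.

| Intestine | Vesicles |
|---|---|
| Discarded medium | Discarded oil, the suspected sink |
| Shed villi | Lost DOPC and dye |
| Remaining wall | DOPG-rich product |
| Reassuring RNA yield | Reassuring diameter |

The size of the bias is particular to this formulation. DOPG is retained roughly three times as well as the other lipids, reaching about 35%. Eight identical preparations would assign around −30 mV to a composition that should give around −18 mV.

Villi can be spun down and analysed, but finding the missing lipid would not restore the membranes. Allocate the preparations to correcting the recipe:

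- **One pilot:** use LC-MS with internal standards to find each lipid's final-to-initial signal ratio, relative to DOPG. Divide the target fractions by these retentions and scale to 100%.
- **Three trials:** the predicted input, about 5.5% DOPG, is an extrapolation, so test 4%, 6% and 9%.
- **Four replicates:** repeat the recipe closest to target, verifying each batch's composition by LC-MS before labelling it.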